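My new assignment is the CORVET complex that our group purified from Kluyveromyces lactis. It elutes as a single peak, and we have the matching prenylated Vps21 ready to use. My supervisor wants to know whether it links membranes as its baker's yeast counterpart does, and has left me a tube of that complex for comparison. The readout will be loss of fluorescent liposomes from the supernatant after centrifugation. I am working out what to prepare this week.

The natural first move is to use ordinary vacuole-mimic liposomes with 1–2 mol% PI3P. But even baker's yeast CORVET tethers poorly on those, so a negative would tell me little. It needs something like 10 mol%, and I will start there, with PC giving up the space.

My mixture will be 10% long-chain PI3P, 37.6% PC, 18% PE, 18% soy PI, 8% ergosterol, 4.4% PS, 2% PA, 1% diacylglycerol and 1% fluorescent PE, by moles. The PC, PE, PS and PA will be dilinoleoyl. Neither palmitoyl-oleoyl substitutes nor a bare PC/PE base would support my reference complex, even with that much PI3P.

I will run each complex with its own GTP-loaded Rab, include tubes without Rab and without complex, and calculate one minus the fraction of fluorescence remaining after the spin.

I do not know whether this requirement carries over to another species. To check, I will also prepare 2, 6 and 14% PI3P, keeping PC plus PI3P at 47.6%. A negative throughout could still mean different lipid preferences.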